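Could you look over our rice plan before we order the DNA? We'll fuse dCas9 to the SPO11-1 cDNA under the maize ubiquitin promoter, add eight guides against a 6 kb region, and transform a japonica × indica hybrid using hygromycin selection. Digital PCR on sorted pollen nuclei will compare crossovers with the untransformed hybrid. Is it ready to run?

I paused where you let one spliced message stand in for a whole gene. Removing introns preserves the reading frame, but it can lower expression or eliminate alternative products, so a perfectly sequenced construct may not work.

Rice SPO11-1 is alternatively spliced, and under your promoter a cDNA fusion can fail to rescue sterile mutants that the genomic fusion rescues. The reason isn't established. You could see no stimulation and wrongly blame your guides.

Build the fusion from the genomic sequence, introns included. Results are mixed between labs, so test it before making hybrid lines. Transform callus from seeds of a spo11-1 heterozygote, identify homozygous mutant regenerants, and compare their seed set with dCas9-only controls. Confirm intact fusion protein in anthers, since released SPO11-1 could also rescue.

Then add a third sample to the digital PCR: mixed pollen from the two parents. Every recombinant in it is false, and you should expect one to four per thousand, about as many as the real ones. Subtract that rate from both hybrids before taking their ratio.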